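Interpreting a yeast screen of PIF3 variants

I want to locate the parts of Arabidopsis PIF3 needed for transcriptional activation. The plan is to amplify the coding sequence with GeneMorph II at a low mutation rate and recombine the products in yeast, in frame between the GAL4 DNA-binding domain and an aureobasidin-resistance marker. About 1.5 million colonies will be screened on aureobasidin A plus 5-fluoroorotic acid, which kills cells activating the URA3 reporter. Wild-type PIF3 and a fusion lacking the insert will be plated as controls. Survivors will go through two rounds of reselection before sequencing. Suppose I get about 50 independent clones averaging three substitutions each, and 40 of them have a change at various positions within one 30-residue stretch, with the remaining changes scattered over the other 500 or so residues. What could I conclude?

The stretch covers about 6% of the protein. With three randomly placed substitutions per clone, roughly 8 of 50 clones would carry a change there, and you have 40.

Could uneven PCR mutagenesis account for that? It would take a mutation rate many times the average, sustained across about 90 nucleotides. GeneMorph II has fairly mild biases, and a hotspot or early PCR jackpot would tend to give repeated changes at a few sites. Independent clones hit at various positions point to selection. The downstream resistance marker also selects against stops and frameshifts, so survivors should generally make full-length fusions.

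With the controls behaving as expected, you can conclude that this 30-residue stretch is required for PIF3's transcriptional activation in yeast and is very likely the core of its activation domain. Most of the scattered changes are probably passengers. Single substitutions would identify the critical residues, and fusing the stretch alone to the GAL4 DNA-binding domain would test whether it is also sufficient.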